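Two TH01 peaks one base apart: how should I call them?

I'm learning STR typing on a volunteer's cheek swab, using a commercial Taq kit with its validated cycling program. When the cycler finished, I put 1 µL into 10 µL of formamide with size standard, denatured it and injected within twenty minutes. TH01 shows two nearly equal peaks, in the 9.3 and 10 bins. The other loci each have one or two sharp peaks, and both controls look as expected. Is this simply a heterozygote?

Most people would first line the peaks up against the allelic ladder and check their balance, and that is the right approach here.

There is a circumstance in which the longer of two adjacent peaks deserves extra suspicion. If finished PCR product waits unquenched for days in the fridge, or for a day or so at room temperature, Taq can add a second untemplated base beyond its normal A-tail. Part of a true allele then runs one base long. Your product went directly from the cycler into ample formamide and onto the instrument, so it had no such wait. You already have the fresh trace that would settle that question, and there is no call for a storage comparison or a change to the PCR.

Go through the ordinary checks.

1. Confirm that the internal size standard peaks were assigned correctly and that the ladder passed. The run needs single-base resolution to separate these alleles.

2. Check that each sample peak lies within your laboratory's sizing window, commonly ±0.5 bases from the corresponding ladder allele.

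3. Make sure both exceed your analytical threshold, are on scale, and are not pull-up from a tall peak in another dye channel.

4. Divide the smaller height by the larger and compare the result with your validated heterozygote balance limit, often around 0.6 to 0.7. Nearly equal peaks pass comfortably.

5. Look across the profile for shoulders one base short, which would suggest incomplete adenylation. The sharp peaks at your other loci and the correct positive control argue against that.

6. Record the control results, enter the genotype, and send it for the usual second read.

If those checks pass, report TH01 as 9.3, 10. The 9.3 allele is common and is exactly one base shorter than allele 10, so this is how a person carrying both should look.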